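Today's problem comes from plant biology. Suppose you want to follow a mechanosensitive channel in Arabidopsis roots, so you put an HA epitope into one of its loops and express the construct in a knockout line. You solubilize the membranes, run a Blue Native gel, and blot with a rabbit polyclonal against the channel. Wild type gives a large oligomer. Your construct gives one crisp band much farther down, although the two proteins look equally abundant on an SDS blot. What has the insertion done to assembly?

You cannot tell yet. A band marks a place where antibody bound, and binding can change as subunits come together. The insertion may spoil the serum's favorite epitope while neighboring subunits cover the rest. The small form then lights up and the oligomer stays invisible. Your SDS blot cannot exclude this, because it shows unfolded protein.

Begin by establishing that the protein reaches the membrane. Use fractionation and protease accessibility, with a protected protein to show that the vesicles are intact. Make sure the detergent extracts it, too, or it will never enter the gel.

Now come the two experiments that matter most. First, divide one extract between two native blots, and give one the polyclonal and the other anti-HA. Load untagged wild type, the knockout, and a working construct tagged elsewhere. Titrate both antibodies under native conditions, where you may need many times more, and take several exposures.

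Second, measure function, because HA can be hidden as well. In planar bilayers, gather at least 100 insertion events over three or more membranes and look for the wild-type conductance class. Crude fractions need knockout material as a control. Also test rescue of the knockout, ideally at native expression. Remember that conductance speaks to assembly only if it depends on oligomer size.

How do you read all this? A specific full-size band on either blot shows that some oligomer forms, though its darkness will not tell you what fraction. Activity without that band suggests a hidden, rare or detergent-sensitive complex, or an active smaller form. For such conflicts, a second SDS dimension or mass spectrometry of gel slices is reasonable, though unproven for this purpose.

Conclude that assembly or stability is impaired when both antibodies show only small forms and function changes to match. Even that effect could be indirect. For now, write "oligomer not detected."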